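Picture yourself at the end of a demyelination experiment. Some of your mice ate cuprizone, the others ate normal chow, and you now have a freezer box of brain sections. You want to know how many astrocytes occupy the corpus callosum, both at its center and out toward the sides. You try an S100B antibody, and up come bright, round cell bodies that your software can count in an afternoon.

Before you press run, ask how many astrocytes stayed dark. At the demyelinating midline, S100B catches nearly every GFAP-positive cell. Laterally, it can miss a third or more, even in controls. So choose by coverage first and convenience second. Co-stain each group, discard SOX10-positive cells, and divide each marker's count by the number carrying either marker, region by region. Take the marker whose fraction stays high across groups. The evidence here is limited, which makes that check worthwhile, but expect to need GFAP in the demyelinated lateral callosum.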